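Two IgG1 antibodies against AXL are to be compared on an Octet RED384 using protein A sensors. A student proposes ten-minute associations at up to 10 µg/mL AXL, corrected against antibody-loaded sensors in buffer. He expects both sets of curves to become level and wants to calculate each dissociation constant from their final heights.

Screen both antibodies in AXL for two hours before using those heights.

**1. Why is a level, corrected curve insufficient?**

Antigen makes some antibodies detach from protein A faster than they do in buffer, so the correction is too small. Continued binding can temporarily balance the loss and imitate equilibrium before the trace turns down.

**2. How should he run and read the screen?**

Using matched loading, he puts each antibody into 10 µg/mL AXL, an irrelevant protein and buffer, and puts an irrelevant antibody into AXL. A pair is affected if only its raw signal drops faster than the buffer reference. Going below the reference confirms release. One antibody's result cannot stand in for the other's, despite their common subclass and target.

**3. What should he do if just one is affected?**

He keeps capture and normal subtraction for the one that passes. For the other, covalent attachment to amine-reactive sensors is usable, though not demonstrated to yield better constants. He should couple it, confirm that the downturn is absent, and then measure its affinity.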